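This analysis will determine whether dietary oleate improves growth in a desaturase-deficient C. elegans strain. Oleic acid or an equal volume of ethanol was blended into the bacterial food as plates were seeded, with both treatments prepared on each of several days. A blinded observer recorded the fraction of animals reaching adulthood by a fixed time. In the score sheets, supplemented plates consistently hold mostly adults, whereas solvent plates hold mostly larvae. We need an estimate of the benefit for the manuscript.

Most analysts would begin by comparing supplement with solvent within each day, and we will do exactly that. We will calculate each day's difference in the adult fraction and report the mean with a 95% confidence interval. Free fatty acids added at seeding can be poorly delivered, so an absent response would have warranted retesting with the methyl ester. Here the acid already improves growth, leaving no negative result to explain. No further reagent is needed, and we will interpret the estimate as the benefit of oleic acid at this dose.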